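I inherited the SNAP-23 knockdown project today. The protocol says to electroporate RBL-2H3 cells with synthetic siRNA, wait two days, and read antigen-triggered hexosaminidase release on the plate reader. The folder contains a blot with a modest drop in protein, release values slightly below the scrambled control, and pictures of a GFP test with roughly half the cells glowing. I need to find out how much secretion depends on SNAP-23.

I should co-electroporate an empty neomycin-resistance plasmid with each siRNA, scrambled included, and apply 0.6 mg/ml G418 between hours 24 and 48. Otherwise, cells that missed delivery will secrete normally and mask the inhibition. I associate G418 with slow stable-line work, but a single day can take plasmid carriers from half to nearly 90%. I will double my starting cells, wash away the dead ones and assay equal live numbers. The evidence is narrow, so I will check enrichment with an EGFP resistance plasmid and repeat the blot.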